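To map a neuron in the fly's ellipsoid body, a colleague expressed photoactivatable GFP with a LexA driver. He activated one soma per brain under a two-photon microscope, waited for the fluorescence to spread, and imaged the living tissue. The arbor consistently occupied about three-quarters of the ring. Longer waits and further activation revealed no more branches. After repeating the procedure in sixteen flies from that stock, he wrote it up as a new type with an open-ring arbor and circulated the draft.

The extra activation and waiting make incomplete labeling unlikely, but they cannot tell us whether the neuron grew normally. Although the laser selected each cell, the same LexA driver was present in every fly. A driver can apparently shorten the arbors it labels, so sixteen flies could show one artifact sixteen times. Imaging the stock's entire expression pattern would not escape this.

The draft needs the following work, above all the independent view in the third step.

1. Express each arbor's angular extent as a fraction of the ring, and place its ends against a neuropil counterstain. Variable ends that disregard anatomical boundaries would be a warning. Reproducible ends would still leave the question open.
2. Photoactivate familiar cell types in the same stock, and revisit preparations discarded because several cells lit up. Compare those types with their counterparts in other lines. Shortening across several types in this stock alone would point to the line.
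3. Reach the target through an unrelated driver with the same reporter and imaging procedure, or locate it in an electron microscopy reconstruction from another genotype. Establish identity from the soma, tract and other arbors, without requiring a gap.
4. If the gap recurs, accept it. If the same cell closes the ring, use the complete ring. If no independent example is available, describe the coverage as line-specific and possibly too small, and simulate both open and closed forms in any model.
5. Write that the sample is sixteen cells from one line, and call the form putative until confirmed. A gap alone should not define a type. Elaborate projections to different targets would be stronger grounds.

This review does not show that the cell is defective. Truncation has only qualitative support from one split-GAL4 line, and its cause is untested. These comparisons will let him judge his own stock.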